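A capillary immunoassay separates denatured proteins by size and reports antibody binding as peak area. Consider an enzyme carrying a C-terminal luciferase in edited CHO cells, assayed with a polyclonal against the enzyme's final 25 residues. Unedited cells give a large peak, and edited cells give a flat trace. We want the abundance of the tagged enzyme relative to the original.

In the linear range, area equals amount times a response factor, so at equal loading:

Area ratio = abundance ratio × (fusion response / native response).

Reading area as abundance assumes equal responses. Yet if the serum needs a free carboxyl terminus, the fusion response is zero despite denaturation and an intact sequence, and every abundance gives a flat trace. You cannot predict which sera behave this way. Therefore, rerun both lysates with an antibody binding far from the tag, require a peak at the enzyme's mass plus luciferase, and take the ratio from that run.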